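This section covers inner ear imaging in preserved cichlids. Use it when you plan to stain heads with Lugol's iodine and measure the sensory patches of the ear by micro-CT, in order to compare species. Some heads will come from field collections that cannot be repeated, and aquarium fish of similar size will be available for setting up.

1. Stain and scan an aquarium fish's head intact. Besides bone and otoliths, consider the lenses, which absorb iodine strongly and can cause artefacts. The indications are anecdotal and concern goldfish and bamboo sharks, so check cichlids before cutting rare material.
2. Remove both lenses and rescan immediately at identical settings, so that staining and exposure stay comparable.
3. Compare the sensory patches, since only effects there matter. If nothing changes, keep the eyes intact. If streaks or distortions disappear, remove the lenses before staining wherever dissection is permitted, leaving the eye cups.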